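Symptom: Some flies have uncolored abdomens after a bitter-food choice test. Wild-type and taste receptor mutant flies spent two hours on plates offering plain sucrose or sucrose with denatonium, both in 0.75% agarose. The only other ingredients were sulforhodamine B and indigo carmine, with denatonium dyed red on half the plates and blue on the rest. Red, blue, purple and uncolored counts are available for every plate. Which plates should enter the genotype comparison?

The standard analysis treats uncolored flies as unfed and averages across the dye swap, which goes wrong if one food hides its dye. That happens with papaverine, which has been observed to make indigo carmine less visible over time. Flies eating only blue papaverine food can look empty, and those eating both foods can look red, so avoidance appears too strong and participation too low. Papaverine tests therefore keep sulforhodamine B in the drug food and indigo carmine in plain sucrose throughout.

These plates contain denatonium and no papaverine. The loss of blue has not been reported for denatonium, and some flies ordinarily go without eating during a short assay. Use both dye arrangements and proceed normally.

1. Calculate participation on each plate by adding the red, blue and purple flies and dividing by all flies. Count uncolored flies as nonfeeders.
2. Keep plates with at least 50% participation. Apply the same cutoff to both genotypes and both arrangements, and record how many plates fail.
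3. Where denatonium was red, calculate the preference index as (red − blue)/(red + blue + purple).
4. Where denatonium was blue, use (blue − red)/(red + blue + purple). Negative values now mean denatonium avoidance on every plate.
5. For each genotype, find the mean index in each arrangement and average the two means. Equal weighting lets dye preference cancel even if different numbers of plates passed.
6. Compare the genotypes using plates as replicates, and report participation alongside preference.

If you later test an unfamiliar compound, first prepare each dye in food with and without the highest dose. Compare the colors when fresh and after the full storage and feeding time, and keep any dye that fades out of that compound's food. As long as both remain visible, continue swapping.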